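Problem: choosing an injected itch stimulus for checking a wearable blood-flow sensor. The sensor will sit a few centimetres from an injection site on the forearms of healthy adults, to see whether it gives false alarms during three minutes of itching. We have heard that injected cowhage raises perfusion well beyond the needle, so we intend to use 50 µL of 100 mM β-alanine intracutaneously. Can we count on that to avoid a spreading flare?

Yes. That dose avoids widespread flare in healthy adult forearm skin for the first 3.5 minutes, which covers your recording. You heard correctly about cowhage. Its spicules dilate vessels over only about 1 cm², but injected extract flares across roughly ten times as much skin, most likely by activating mechano-insensitive C-fibres. Itch is less assured, since about one person in five feels none with β-alanine, and mild pain is common. Go ahead with β-alanine, and count a trial once ratings confirm itch and a laser Doppler scan confirms a local response.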